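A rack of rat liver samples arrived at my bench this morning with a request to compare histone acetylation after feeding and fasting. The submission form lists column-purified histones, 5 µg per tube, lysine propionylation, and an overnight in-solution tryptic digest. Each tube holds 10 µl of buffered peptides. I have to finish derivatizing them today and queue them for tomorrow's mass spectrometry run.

I need to choose a phenyl isocyanate strength. If these peptides had come out of gel bands, I would expect incomplete labeling at the normal dose and move to 5% stock for an hour and a half. The form says purified histones digested in solution, so that concern does not apply. I will make up fresh 1% in acetonitrile under the hood, pipette 3 µl into each tube, and allow the usual hour at 37 °C. Once acidified and desalted, they can join the queue.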